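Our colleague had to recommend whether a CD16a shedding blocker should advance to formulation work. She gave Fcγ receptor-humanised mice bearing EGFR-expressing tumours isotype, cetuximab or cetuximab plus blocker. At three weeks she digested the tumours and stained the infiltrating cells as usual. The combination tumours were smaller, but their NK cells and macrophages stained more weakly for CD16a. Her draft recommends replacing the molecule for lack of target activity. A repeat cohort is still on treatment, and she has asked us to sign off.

The recommendation should wait, because these data cannot show that the blocker failed. Surface CD16a reflects synthesis and internalisation as well as cleavage. Within tumours it can fall under an effective combination, possibly through receptor engagement and cytokines such as TGF-β, although that explanation is unproven.

Base the decision on blood NK cells from the repeat cohort. Collect anticoagulated blood on day 21, lyse the red cells and stain promptly in the cold with a CD16 clone confirmed not to compete with the blocker. Gate live CD45⁺CD3⁻NK1.1⁺ singlets, excluding myeloid cells, and set positivity with a fluorescence-minus-one control. For each mouse, calculate 100 × CD16a⁺ NK cells / all NK cells.

First confirm that cetuximab lowers this value relative to isotype. Then test whether the combination exceeds cetuximab alone. If both hold, the blocker has the activity needed to advance, whatever the tumour staining shows. If blood is inconclusive, check whether it preserves surface CD16a and reduces soluble CD16a on PMA stimulation of NK cells before anyone discards it.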